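Faint sounds emitted by the ear are meant to report on its outer hair cells. I read that old mice with good hearing can keep almost youthful emissions despite losing many of those cells, possibly because the survivors suffice. My general note is that an output can hold steady while its source dwindles.

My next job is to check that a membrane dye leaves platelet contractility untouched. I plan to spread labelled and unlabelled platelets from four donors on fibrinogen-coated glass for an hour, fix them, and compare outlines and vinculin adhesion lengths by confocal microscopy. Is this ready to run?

I would be certifying an activity from its end result, which fails whenever a remnant of the activity delivers the same result. Shape is my emission, and myosin activity my hair cell population. Platelets look normal at half their usual force, apparently because construction needs little myosin, so I could approve a harmful dye.

Counting cells solves the ear problem, but I need to look inside structures. Mild myosin inhibition loosens their packing and barely touches adhesion length. I'll add STED measurements of F-actin intensity per bundle width and myosin IIA cluster intensity, plus STORM measurements of vinculin nanocluster area and density. My benchmark, 3 µM blebbistatin against vehicle, should give larger, sparser clusters and lower intensities. I'll stain and image each donor's conditions together, then check force on microposts before approving the dye.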